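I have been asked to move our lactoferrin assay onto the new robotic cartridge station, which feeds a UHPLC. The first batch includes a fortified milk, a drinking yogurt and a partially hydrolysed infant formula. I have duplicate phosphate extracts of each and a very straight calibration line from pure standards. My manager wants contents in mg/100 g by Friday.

A hasty result could understate the contents, because pure standards cannot reveal protein lost during extraction or heparin capture. I will measure spike recovery in each product, extracting twice with warm pH 8 phosphate. That often suffices, though laboratories disagree on hydrolysed formula and the cause is untested.

Below 90%, I will switch to pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, considering two or three extractions under 100 mg/100 g. That recipe has one laboratory's support, so I will repeat my spikes.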